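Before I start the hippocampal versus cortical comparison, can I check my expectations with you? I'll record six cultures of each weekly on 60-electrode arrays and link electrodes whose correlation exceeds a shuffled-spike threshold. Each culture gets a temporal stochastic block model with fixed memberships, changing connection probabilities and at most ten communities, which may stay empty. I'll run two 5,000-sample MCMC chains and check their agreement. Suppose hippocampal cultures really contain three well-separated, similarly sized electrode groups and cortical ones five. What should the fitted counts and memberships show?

I'll follow a group of electrodes from spikes to its final label. Spikes first become correlations, then edges, and correlation strength is discarded at that step. Culture-wide bursts could make nearly every pair beat the shuffled threshold, hiding the groups. That would require between-group links to become almost as common as within-group links, though, which is hard to reconcile with groups that really are well separated in their activity.

Next the edges enter the block model. Could the cap force groups together? It would need to be below three or five, and ten leaves seven or five spare labels. Because those can stay empty, the model needn't split groups to fill them either. With roughly 20 electrodes per hippocampal group and 12 per cortical group, each has about 190 or 66 internal pairs per recording, which is ample for strong structure. Weekly changes in coupling can be absorbed by the changing connection probabilities.

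Finally the samples become a count and memberships. Labels can swap between chains, so I would compare how often electrode pairs share a community, and count occupied communities. An occasional stray electrode may occupy a spare label without indicating another real group.

I expect about three substantially occupied communities in hippocampal cultures and five in cortical cultures, with the remaining labels empty or nearly so. Memberships should closely match the true groups, and the two chains should agree apart from label names.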